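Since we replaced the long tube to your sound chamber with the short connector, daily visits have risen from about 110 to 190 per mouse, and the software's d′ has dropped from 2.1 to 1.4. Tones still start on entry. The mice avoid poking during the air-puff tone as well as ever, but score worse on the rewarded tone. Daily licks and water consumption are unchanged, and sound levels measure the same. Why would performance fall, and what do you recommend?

Most likely the mice discriminate as well as ever, and the short connector has added casual visits. The long tube meant that they mainly came when thirsty. Now they wander in, trigger a tone and leave without poking, which the software scores as an error on the rewarded tone but as correct on the air-puff tone. That fits the unchanged drinking and good avoidance. For illustration, drinking on 80% of 110 visits becomes only 46% of 190 with exactly the same number of drinks.

I'd do the following, in order:

1. Compare the daily number of rewarded-tone visits with a poke before and after the swap, for each mouse. If that count is about steady while visits without pokes have grown, you have your explanation.

2. Plot rewarded-tone visit durations, with and without pokes. Expect a larger cluster of very short visits since the swap. If it's distinct, choose a cutoff covering it, perhaps one to three seconds, below which almost no visits contain pokes. Exclude all those visits, regardless of tone or response, keep longer ones without pokes, and recalculate d′ for both periods. The gap should largely close.

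3. Look at the gaps between different animals' visits. Easier access can also let one mouse follow or displace another, so errors concentrated just before another mouse enters would suggest crowding.

4. Put the long tube back for three or four days. It addresses both problems, and visits and d′ should return towards their old values. If you're partway through an experiment, leave it on so that the data stay comparable.

5. If the short connector has to stay and filtering isn't enough, make starting a trial more deliberate. Require the mouse to remain inside for a second or two before the tone, choosing the delay from your visit durations, and don't score earlier exits. An initiating nose poke is cleaner still if your setup allows it, but needs retraining.

For the data already collected, analyse the two configurations separately and report hit and false alarm rates alongside d′, both with and without the short visits. Because the tone starts on entry, a quick exit can be a correct response to the air-puff tone, so filtering can bias the score too. A higher share of short visits on that tone suggests this is happening. Filtering should mainly improve the rewarded-tone score, so distrust it if avoidance collapses.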